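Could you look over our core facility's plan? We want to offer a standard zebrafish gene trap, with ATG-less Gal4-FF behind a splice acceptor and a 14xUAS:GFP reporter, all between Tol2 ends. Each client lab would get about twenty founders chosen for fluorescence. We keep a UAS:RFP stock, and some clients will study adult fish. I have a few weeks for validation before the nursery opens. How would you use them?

Spend them making a Gal4-VP16 version and comparing the two. In this design it yields roughly one line from seven selected founders, about three per client. Gal4-FF yields a third as many or fewer, most likely through insufficient reporter activation, and could leave clients with nothing.

Sequence the FF vector first. If you find a fault, repair it before continuing. Inject each plasmid at 25 pg into one-cell embryos, with and without 25 pg of Tol2 mRNA, and photograph them at three days using identical settings.

If embryos without transposase glow, resolve that background before judging either vector. If they are dark and FF is clearly dimmer, as I expect, drop FF. If the two look alike, FF merits a small founder pilot, though fluorescence alone cannot promise lines.

Have clients cross founders to your UAS:RFP stock. Gene traps light both reporters, while enhancers acting directly on the vector's reporter give only green. Very bright VP16 lines can be outwardly normal larvae, but clients studying adults should compare carriers with noncarrier siblings. Make Gal4-VP16 the facility's standard.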